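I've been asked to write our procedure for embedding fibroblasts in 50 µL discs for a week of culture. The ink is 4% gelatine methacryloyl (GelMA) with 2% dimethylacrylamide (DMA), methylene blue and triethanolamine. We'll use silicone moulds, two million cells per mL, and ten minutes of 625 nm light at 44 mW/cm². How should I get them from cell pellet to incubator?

The cells will be sitting in a reaction mixture, and I'm stopping the reaction once it gives me a solid. But a network can hold its shape long before its ingredients are used up. Anything small and toxic that remains can still enter cells, and probably does so faster when they're warm.

For me that ingredient is DMA. Ten minutes of red light may consume only a fifth of the double bonds. If I cure on the bench and wash in warm medium, the cells will be warm throughout their heaviest exposure. I could lose half or more, and would be tempted to blame the lamp.

Hurrying won't be enough, since the set disc still holds the monomer. DMA is far less toxic in the cold, at least on the limited fibroblast evidence, so the discs must stay cold until it's washed out.

I'll dissolve the GelMA warm, cool the ink as far as pipetting allows, add fresh cells and cast into chilled moulds. I'll cure at 4 °C, wash twice for ten minutes in 3 mL of 4 °C medium per disc, and replace the medium before moving to 37 °C. Chilling before curing stiffens some GelMA gels, so the procedure will specify one chilling time and a stiffness measurement.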